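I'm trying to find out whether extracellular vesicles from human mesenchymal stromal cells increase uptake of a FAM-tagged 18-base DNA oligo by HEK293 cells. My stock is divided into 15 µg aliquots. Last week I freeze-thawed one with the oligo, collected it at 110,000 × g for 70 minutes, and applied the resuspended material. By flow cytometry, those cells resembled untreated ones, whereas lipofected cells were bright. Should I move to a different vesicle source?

Keep your source for now, because the cells may have received hardly any vesicles. Re-pelleting a 15 µg aliquot even once can wipe out its oligo signal.

Repeat the experiment without that step. Load an aliquot with 1 nmol of oligo in 20 µL of DMEM, using three rounds of liquid nitrogen, −80 °C for 10 minutes, a 25 °C thaw, and 700 rpm shaking for 10 minutes. Pipette all of it onto roughly 100,000 cells, bringing the well to 250 µL with medium containing vesicle-depleted serum.

Your essential new control is 1 nmol of oligo in identical buffer without vesicles, also at 4 µM final. Retain the untreated and lipofected wells. Wash the cells at four hours, then calculate FAM intensity with vesicles minus FAM intensity with oligo alone, and give the percentage positive. If the gap is narrow, try doses up to 50 µg.

Published support for this explanation is limited, so test it on spare aliquots by comparing latex-bead-captured fluorescence before and after your spin.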